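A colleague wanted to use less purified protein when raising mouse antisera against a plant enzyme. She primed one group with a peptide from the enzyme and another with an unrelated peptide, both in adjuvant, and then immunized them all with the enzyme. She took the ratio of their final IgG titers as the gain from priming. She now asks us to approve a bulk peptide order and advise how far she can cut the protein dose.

The order and the dose reduction should wait, because her ratio may not represent a gain. An unrelated peptide can leave titers at around a third of what they would have been, even if it resembles nothing in the antigen or host and seems nonimmunogenic after priming. She could end up cutting the dose on the strength of a peptide that does nothing. Her present data can establish only whether the two groups differ.

She should repeat both groups alongside mice primed with adjuvant only, keeping the enzyme immunizations identical. Adding buffer-primed mice would reveal what the adjuvant contributes. She should then run ANOVA on log10 titers, obtain Tukey intervals and convert each difference to a ratio as 10^difference.

Lower doses are worth exploring if the enzyme peptide beats both adjuvant only and the unrelated peptide. If it matches adjuvant only while the unrelated group falls below, the control caused the gap. Broad intervals settle nothing. Such suppression is too sparsely documented to assume or subtract, so she has to measure it.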